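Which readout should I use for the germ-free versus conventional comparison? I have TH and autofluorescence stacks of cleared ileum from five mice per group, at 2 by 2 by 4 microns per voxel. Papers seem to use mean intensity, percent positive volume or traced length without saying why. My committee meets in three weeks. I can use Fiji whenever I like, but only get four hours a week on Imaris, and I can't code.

Use percent TH-positive volume within the muscle layers, including the myenteric plexus. It's achievable in Fiji within three weeks and suits your resolution. Mean intensity is too sensitive to staining and depth, while your voxels merge fine axons, so traced length would mostly describe bundles.

Blind the filenames, then inspect a 3D surface of each stack in Imaris. Outer muscle can peel off with the myenteric plexus, which barely shows in slices. Keep only wall with both plexuses intact, judging by missing layers rather than weak TH.

Take three to five equally sized regions per mouse, at matched positions relative to the mesentery. Outline the muscle on the autofluorescence channel every tenth slice or so, then interpolate in the ROI Manager. With TH visible, cut out bundles entering from outside, which inflate the result. Subtract background from TH, starting with a rolling ball radius of 10 to 15 pixels. Choose one thresholding rule on a few stacks and apply it throughout. Divide summed positive area by summed outlined area across slices. The Macro Recorder lets you repeat the processing without coding.

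Plot one value per mouse, report the difference with its confidence interval, and check that it survives slightly different trimming and shifting the threshold 20% either way. Germ-free gut can differ in wall thickness, so also report TH volume per serosal area. Call the result TH-positive innervation, since lower expression can resemble fibre loss.

Spend your remaining Imaris hours on figures and tracing one small region per mouse as a cross-check. Traced length would be the better main readout if your question became bundle branching.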